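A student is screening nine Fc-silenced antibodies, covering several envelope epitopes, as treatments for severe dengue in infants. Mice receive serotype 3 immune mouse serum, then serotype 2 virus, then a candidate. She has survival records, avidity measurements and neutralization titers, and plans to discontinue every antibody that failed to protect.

Survival in this model reflects both the candidate and the serum antibodies it competes with.

**Should she discontinue the failures?** Not yet. Human repertoires differ, so mouse-serum failures may protect against human serum.

**What should decide?** She should compare survival using sera from at least two people previously infected with another serotype, tested separately.

**Which culture measurement helps most?** Infection with that serum plus candidate, divided by infection with serum alone, appears to track protection across epitopes better than avidity or neutralization. Lower is better. Evidence is sparse, so she should verify it against survival.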